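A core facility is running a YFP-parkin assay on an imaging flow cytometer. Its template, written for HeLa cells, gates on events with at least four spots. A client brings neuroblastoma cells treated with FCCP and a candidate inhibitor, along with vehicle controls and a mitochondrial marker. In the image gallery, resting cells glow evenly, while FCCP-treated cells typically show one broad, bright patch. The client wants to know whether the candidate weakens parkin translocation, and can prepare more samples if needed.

Question 1. A responding cell has just one broad patch. Why does that matter?

Spot number follows recruitment only if extra recruitment creates extra objects. Here the gate excludes true responders. Lowering it to one spot may distinguish FCCP from vehicle, but a patch that the inhibitor has shrunk and dimmed will still pass. A successful positive control therefore cannot show that the template detects partial inhibition.

Question 2. What should the facility measure, and how should it validate that choice?

It should adopt area and relative intensity, deciding from the controls before examining the inhibitor samples.

First, review the saved control images and adjust the mask to retain whole patches. Second, sum the masked area within each cell. Third, divide mean YFP intensity inside the mask by mean intensity in the rest of that cell's cytoplasm, which helps compensate for expression. Fourth, record how often cells have no patch, because their area is zero and their ratio is undefined.

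Fifth, summarize each replicate tube and calculate control separation for each measure as (median₁ − median₂)/√(MAD₁² + MAD₂²). The subscripts denote stimulated and resting controls, and each MAD is 1.4826 times the median absolute deviation across tubes. Larger values mean cleaner separation. The evidence for these readouts is narrow, so ideally also confirm that a submaximal FCCP dose lands between the controls.

Question 3. What is needed before concluding that translocation is weaker?

Run a time course, since these cells may respond more slowly than HeLa and the compound may add a delay. Test several concentrations with and without FCCP in independent runs, reporting area, ratio and counts. Check cell numbers for toxicity, and view the mitochondrial marker, because altered clustering can change area too. Smaller, dimmer patches then support reduced translocation at the sampled time, even when spot number stays the same.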